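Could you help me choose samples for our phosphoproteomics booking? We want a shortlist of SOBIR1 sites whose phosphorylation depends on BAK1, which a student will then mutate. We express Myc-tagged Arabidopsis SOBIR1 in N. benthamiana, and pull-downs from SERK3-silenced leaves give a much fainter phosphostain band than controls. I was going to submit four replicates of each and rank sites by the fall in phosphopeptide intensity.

Change the comparison before submitting anything. SERK3 silencing lowers the amount of SOBIR1, even though disabling SOBIR1's own kinase raises it. Every phosphopeptide could therefore fall, sending your student after sites whose occupancy never changed.

First, compare receptor recovery from equal total protein in your existing material. A drop makes the raw ranking uninterpretable, and there may be too little receptor to correct it reliably.

Next, prepare unsilenced leaves expressing SOBIR1 with a neutral control, wild-type BAK1, or untagged dominant-negative BAK1 D416N or C408Y. Begin with each culture at OD600 0.5 and P19 at 1. Harvest at around 40 hours, and adjust inocula until receptor levels match.

Screen the pull-downs with Pro-Q Diamond followed by Sypro Ruby, taking their ratio as phosphorylation per receptor. Include kinase-dead SOBIR1 for background.

Submit those matched samples, normalise each phosphopeptide to SOBIR1 abundance estimated from its unmodified peptides, and rank the decreases against wild-type BAK1. The shortlisted sites will be candidates for dependence on functional BAK1, though BAK1 need not phosphorylate them directly.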